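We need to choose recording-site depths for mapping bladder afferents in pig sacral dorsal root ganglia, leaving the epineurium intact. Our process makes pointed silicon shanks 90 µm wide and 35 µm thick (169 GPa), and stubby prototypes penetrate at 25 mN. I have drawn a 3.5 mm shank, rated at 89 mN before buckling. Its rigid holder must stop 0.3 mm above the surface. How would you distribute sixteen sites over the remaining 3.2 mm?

Settle your reach before placing sites. The 89 mN rating assumes that tissue anchors the tip, but ganglia can roll and points can skid. Under fixed-free conditions (K = 2), your shank supports only 11 mN.

The longest permissible shank is L = (π/2)√(EI/F), with I = wt³/12. For F = 25 mN, that is 2.3 mm, leaving 2.0 mm in tissue before any safety margin. Shorten further for force scatter, then space the sites evenly. Reaching 3.2 mm requires a stiffer section, checked at K = 2 against its own penetration force.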